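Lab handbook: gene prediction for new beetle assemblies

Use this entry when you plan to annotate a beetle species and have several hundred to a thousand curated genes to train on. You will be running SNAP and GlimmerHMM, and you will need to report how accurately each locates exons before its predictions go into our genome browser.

Most people first try one generously flanked export for both programs. In Toxoplasma gondii, with 500 to 1,000 training genes, that hurts SNAP: going from 250 to 1,000 bases per side removes up to about ten points of exon sensitivity and specificity, although GlimmerHMM's exon scores hold steady. Beetles may behave differently, so choose by measurement.

1. Export the same genes with 250-, 500- and 1,000-base flanks, leaving out one chromosome. This keeps length the only variable and preserves a test set.
2. Fix incorrect coordinates and rejected genes, because faults shared by the exports can obscure differences.
3. Train each program at each length on three gene samples, so you can see how much sampling alone matters.
4. Score within the omitted chromosome's curated genes, demanding both exon boundaries. Whole-gene scores can miss the loss.
5. Decide separately for each program, since their preferences can differ. Take a length whose lead exceeds the variation between samples, and otherwise stay with the lab default.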